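Dear colleague,

A marker earns its reputation in a limited survey, and beyond that survey it may pick out strangers. Primers trusted to detect one diatom genus also amplify a common neighbour from another genus in Arctic water. Because that neighbour favours cold, salty conditions, the error can pass for an ecological gradient.

Or take MPP8, a protein used to locate the gene-silencing complex HUSH. It also sits on the genome independently, and can increase at sites that HUSH is leaving. Only measuring the defining subunit, TASOR, shows what the complex did. Each time, two sources blend into one convincing story.

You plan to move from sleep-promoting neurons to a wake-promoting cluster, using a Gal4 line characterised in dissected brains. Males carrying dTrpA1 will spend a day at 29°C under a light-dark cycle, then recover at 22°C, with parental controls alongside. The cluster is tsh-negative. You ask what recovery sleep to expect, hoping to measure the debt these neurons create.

Your plan trusts one handle to grip only one population. Anything else it grips will contribute under the target's name. The line is your MPP8, and its possible second address is the ventral nerve cord.

You may well see wakefulness followed by extra sleep, since real rebounds occur. But opposite phases can depend on different cells. With one sleep-inducing driver, the apparent negative rebound probably arises in the cord, although the sleep comes from the brain. I cannot predict the same for your line, but it would make you overstate the debt.

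Behaviour offers no second subunit to measure, so you must subtract cells. Run everything with and without tsh-Gal80, controls included, and use GFP to verify a dark cord and a labelled cluster. Test its effect on activation and recovery separately. If the flies lose just as much sleep but no longer sleep extra afterwards, do not call the original increase homeostatic.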